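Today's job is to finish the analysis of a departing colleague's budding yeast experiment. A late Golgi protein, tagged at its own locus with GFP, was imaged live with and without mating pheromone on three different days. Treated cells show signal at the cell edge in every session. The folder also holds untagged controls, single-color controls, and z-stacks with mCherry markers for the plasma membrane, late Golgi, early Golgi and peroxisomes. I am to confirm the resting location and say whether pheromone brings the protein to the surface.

New surface signal from an organelle protein makes me check which fluorophore was used. With mTagBFP2, yeast fusions can light up the plasma membrane spuriously on some days and not others, and I would want a matched strain with another tag before believing it. This protein carries GFP, and the markers carry mCherry. That problem has no source here, so I can analyze the files as they are.

First, I will use the untagged and single-color images to check background and bleed-through. Then I will confirm that the edge signal coincides with the plasma membrane marker.

Second, I will hide the sample names and score each cell for surface signal using one fixed criterion. Positive cells divided by total cells gives me a treated and an untreated value for every day. I will show all three pairs, because the days are my independent repeats.

Third, I will establish the resting location from untreated cells, taking about 30 per replicate for each organelle marker across the three replicates. A green spot and a red spot count together when they sit in one z-section and more than half their area overlaps. I will work out the colocalized fraction of spots for each channel. If one channel is dimmer, I will go by whichever has fewer spots, since undetected partners would drag the other fraction down.

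I am looking for over 44% with the late Golgi marker and under about 5% with the early Golgi and peroxisome markers. I should not expect perfect overlap even for the right organelle, and I will not try to separate late Golgi from early endosomes.

If the scoring confirms a rise with pheromone on each day, I will write that the GFP fusion relocalizes to the plasma membrane. Any tag can affect a protein, so I will describe the construct as usual, but nothing here calls for new strains before writing up.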